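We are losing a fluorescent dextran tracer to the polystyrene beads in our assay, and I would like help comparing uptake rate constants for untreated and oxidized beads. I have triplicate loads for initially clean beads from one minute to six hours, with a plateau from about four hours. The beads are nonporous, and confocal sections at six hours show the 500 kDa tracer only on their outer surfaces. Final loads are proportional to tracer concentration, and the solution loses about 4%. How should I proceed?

An ordinary first-order fit through zero is the right starting point. That fit overstates rate constants when a solute diffuses into plastic, because the flux is temporarily high while diffusion layers develop inside the polymer. Your tracer is a very large molecule that stays on the outside of nonporous beads. No internal diffusion layer forms, so there is no such transient to correct for.

1. Subtract the signal of beads incubated without tracer. Express the load q per unit mass of beads and the dissolved concentration Cw per unit mass of water. Your small depletion lets you treat Cw as constant, and the proportional final loads put you in the linear isotherm range.

2. For each bead type, fit q = qe[1 − exp(−kt)] by nonlinear least squares. Keep the curve anchored at zero, since the beads began clean. Start qe at the mean plateau load, and start k at 0.693 divided by the time taken to reach half that load.

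3. Plot the residuals against time and check that they scatter evenly around zero, including in the first few minutes. Surface binding can have complications of its own, such as rearrangement of adsorbed chains, so look there if a pattern appears.

4. Fit each replicate series separately, and use the spread among independent replicates to put confidence intervals on k and qe.

5. Calculate the distribution coefficient K = qe/Cw and the uptake constant ku = K·k for each series.

6. Report the ratios of oxidized to untreated beads for k, K and ku, each with its interval. Keep the three separate, because oxidation could change how much tracer binds without changing how quickly equilibrium is approached.

Provided the residuals are unremarkable, you can take these constants at face value, with no extra parameters.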